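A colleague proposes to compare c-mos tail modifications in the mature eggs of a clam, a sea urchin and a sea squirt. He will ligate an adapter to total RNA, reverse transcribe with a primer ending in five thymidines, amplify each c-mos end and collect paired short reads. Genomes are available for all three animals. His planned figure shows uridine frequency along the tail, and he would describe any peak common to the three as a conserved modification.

Each read in such a figure is the product of ligation, reverse transcription, PCR, sequencing and a software decision about where the UTR ends. All three species will pass through those same steps, so a shared peak cannot by itself distinguish common biology from common handling.

For sea anemone c-mos and cyclin, this approach puts uridine about level with adenosine at the first tail position. Ribodepleted RNA-seq puts it about ten times lower, and the amplicon workflow is more likely than not inflating it. In his animals, that is something to anticipate and check.

The main revision is to add evidence from a different preparation for every species. He should look for existing ribodepleted RNA-seq from mature eggs and, where none is available, make a library without adapter-anchored, gene-specific PCR. Extra amplicon depth would carry the same biases, and Sanger clones would share the ligation and RT-PCR.

Next, he should merge the amplicon pairs, extract the stretch between UTR and adapter, and check each junction against the appropriate genome. From the RNA-seq, he should gather c-mos reads spanning that junction. A few dozen per species will tell a few percent from nearly half. In both datasets, the uridine frequency at a position is the number of tails with U there divided by the number reaching it.

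Within each species, he should then ask whether the methods agree on the existence, amount and position of non-A bases. Direct RNA sequencing offers a further comparison, although neither it nor RNA-seq is an absolute reference. He should also omit any count of U-ended tails, since his primer selects molecules that end in A.

The project should proceed with these additions. Only features confirmed across methods within a species should enter the evolutionary comparison, and a junction peak found solely in amplicons should be reported as unresolved, even if all three animals show it.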